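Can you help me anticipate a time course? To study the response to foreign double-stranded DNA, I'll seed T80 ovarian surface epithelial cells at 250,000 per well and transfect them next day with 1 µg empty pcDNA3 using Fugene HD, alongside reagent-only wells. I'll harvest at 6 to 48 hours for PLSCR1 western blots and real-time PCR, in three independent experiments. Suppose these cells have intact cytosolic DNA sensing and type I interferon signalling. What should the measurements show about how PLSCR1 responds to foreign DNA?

A T80 cell begins taking up Fugene–DNA complexes within the first few hours. Some plasmid escapes from endosomes into the cytosol, where cGAS binds it and activates STING, TBK1 and IRF3. The cell then secretes type I interferon, which acts on it and its neighbours through JAK–STAT signalling. PLSCR1 is an interferon-stimulated gene, so its transcript should rise after this short delay, followed by protein. Untransfected neighbours also respond, so modest transfection efficiency should suffice.

One concern is that the response could be peculiar to pcDNA3. However, cGAS mainly contacts the sugar-phosphate backbone and is largely indifferent to sequence. Length matters, especially for short fragments, but at about 5.4 kb this plasmid is far above the size needed for activation. Another long DNA might change the amplitude, but is unlikely to change the direction.

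The cell also experiences membrane disturbance from the reagent and increasing crowding over two days. Reagent-only wells harvested at matching times account for most of this, and neither stress is likely to rival an interferon response. Because uptake is asynchronous, interferon accumulates in the medium and protein outlasts the initial signal, sampling from 6 to 48 hours is unlikely to miss the induced state.

The measurements should therefore show clear PLSCR1 induction by empty plasmid, with reagent-only wells staying near baseline. As rough timings, mRNA should begin rising at 6 to 12 hours and be highest around 12 to 24 hours, then plateau or decline. Protein may change little at 6 hours, but should be clearly raised by 24 hours and probably remain so at 48. This would support PLSCR1 induction by foreign double-stranded DNA, most likely through type I interferon, although proving that route would require blocking it.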